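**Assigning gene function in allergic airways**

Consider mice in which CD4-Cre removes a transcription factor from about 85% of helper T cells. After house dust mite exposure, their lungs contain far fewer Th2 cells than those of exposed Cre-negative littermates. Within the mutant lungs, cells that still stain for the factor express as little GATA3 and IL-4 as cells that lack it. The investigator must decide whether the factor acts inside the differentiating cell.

The usual approach treats undeleted cells as internal controls, but their response depends on their neighbors. Th2 cells make the IL-4 that promotes Th2 differentiation, so a defective majority may deprive a competent minority. Equal failure therefore cannot exclude an intrinsic requirement.

Restore the response with mixed marrow chimeras. Give irradiated CD45.1 hosts equal parts CD45.2 mutant and CD45.1/CD45.2 wild-type marrow. The expected competent fraction is one minus the product of mutant share and deletion efficiency, here 1 − 0.5 × 0.85, or nearly 60%. Allow at least eight weeks before allergen exposure. Among live single CD4+ T cells, exclude the host and compare GATA3+ IL-4+ frequencies in wild-type and factor-negative mutant cells, paired by mouse.

Above all, verify that the wild-type cells respond well, ideally against control-only chimeras. If they do, continued mutant failure shows an intrinsic defect, while recovery suggests an environmental one. If they do not, use less mutant marrow.

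The IL-4 explanation rests on sparse, indirect evidence, so also genotype sorted factor-positive cells to confirm that they are intact.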